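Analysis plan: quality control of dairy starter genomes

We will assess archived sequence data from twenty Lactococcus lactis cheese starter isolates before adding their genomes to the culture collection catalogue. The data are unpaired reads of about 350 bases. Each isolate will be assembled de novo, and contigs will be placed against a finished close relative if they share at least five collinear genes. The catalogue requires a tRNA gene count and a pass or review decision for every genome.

The expected count will exclude every tRNA gene at loci that these reads cannot resolve. Repeats longer than a read break contigs, and our placement rule can discard the resulting fragments. Whole loci can thus disappear, so both the reference total and a total with duplicates removed would be too high.

1. We will run one tRNA predictor, with fixed settings, on the reference and all drafts. This separates annotation differences from assembly losses. The reference result is T.

2. We will count the reference tRNAs in rRNA operons, R, and those in repetitive tandem arrays about 350 bases or longer, A. No gene will be counted twice.

3. We will calculate the initial expectation as T − R − A, keeping no representative copy from any of those loci. This is approximate, because a few genes will survive.

4. We will check which listed loci coincide with our contig breaks and return consistently assembled loci to the expectation.

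5. We will process several trusted isolates identically and centre the acceptance window on their median, with a margin beyond their spread. All counts will refer to the ordered sequence only.

6. We will align outliers to the reference before considering resequencing. Losses at shared repeat breaks will be accepted, while missing isolated tRNAs in unique sequence will trigger review.

7. We will assess depth from coverage and contig number. A low tRNA count will not prompt more of the same sequencing, since extra reads of this length cannot bridge the repeats. Normal genome length and coding gene counts will not be taken as evidence of complete tRNA recovery.

Such pipelines lose about half the tRNA genes of E. coli K-12, but that fraction may not hold for Lactococcus, so steps 4 and 5 will establish our own figure. The catalogue will label each count as genes recovered in the draft.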